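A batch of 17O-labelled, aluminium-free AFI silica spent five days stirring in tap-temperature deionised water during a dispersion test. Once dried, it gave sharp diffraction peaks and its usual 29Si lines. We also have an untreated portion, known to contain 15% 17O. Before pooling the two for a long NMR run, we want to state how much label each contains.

Start from what each signal counts. Diffraction and 29Si lines describe the structure, whereas 17O intensity counts labelled atoms. Traces of water enter even hydrophobic, low-defect silica zeolites and swap oxygen as bonds break and re-form. The count can therefore fall while the structure looks untouched.

Replacing a fraction f from excess water gives x = x0 + f(xw − x0), where x0, x and xw are the initial, final and water isotope fractions. Ordinary water has xw ≈ 0, so x/x0 ≈ 1 − f.

Dry and weigh both portions, then record matching short-flip-angle 17O MAS spectra. Divide the treated portion's intensity per milligram by the untreated portion's to obtain R. Then f ≈ 1 − R and x ≈ 15% × R, and equal signal-to-noise needs 1/R² times the scans. Allow several percentage points of uncertainty, and confirm framework label by triple-quantum MAS.

Related frameworks exchange roughly 10–50% in a stirred week. AFI exchanges too, but has no dependable guide value, so measure it before pooling and keep the untreated portion dry.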